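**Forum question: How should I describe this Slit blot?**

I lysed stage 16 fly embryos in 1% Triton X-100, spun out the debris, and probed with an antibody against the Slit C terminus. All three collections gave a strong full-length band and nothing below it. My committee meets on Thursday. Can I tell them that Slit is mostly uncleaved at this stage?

**Best answer:** No, because your extraction may have missed the fragment. Labs differ for unknown reasons: some see it clearly near 80 kDa without collagenase, while others rarely see it until collagenase reveals it near 40 kDa. Check both sizes yourself, then probe for the roughly 150 kDa N-terminal fragment, which indicates cleavage. Before blaming degradation or absent cleavage, blot the medium from gently dissociated embryos and a hot SDS extract of your debris pellet. Compare dissociated cells with and without collagenase. A band appearing only after digestion suggests matrix retention.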